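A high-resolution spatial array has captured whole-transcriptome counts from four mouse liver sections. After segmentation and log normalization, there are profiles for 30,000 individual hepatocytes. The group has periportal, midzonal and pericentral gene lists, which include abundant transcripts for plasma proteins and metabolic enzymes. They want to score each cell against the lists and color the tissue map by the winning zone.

A map made hastily with `score_genes` could paint most of the lobule as one zone. To see why, treat each measurement as a gene's overall mean plus a cell-specific deviation. A marker-minus-control score then equals a cell-specific signal plus

B = average marker mean − average control mean.

Transcript abundances have a long upper tail, so the highest of the 25 control bins mixes very unequal genes. Abundant markers therefore give each list a different B, even without shared genes, and this can outweigh zonal differences.

Driving B toward zero leads to Adjusted Neighborhood Scoring. Rank genes by their means across hepatocytes from all sections together. Exclude markers in the top 50, since no suitable window exists for them. Remove the current list from the ranking, slide a 100-gene window along the remainder, and select for each marker g the window W(g) whose average best matches its mean. In every cell, calculate

S = average over g of [expression of g − mean expression of W(g)].

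Color by the largest S. Check that each score centers near zero and that the zones agree with vein positions.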